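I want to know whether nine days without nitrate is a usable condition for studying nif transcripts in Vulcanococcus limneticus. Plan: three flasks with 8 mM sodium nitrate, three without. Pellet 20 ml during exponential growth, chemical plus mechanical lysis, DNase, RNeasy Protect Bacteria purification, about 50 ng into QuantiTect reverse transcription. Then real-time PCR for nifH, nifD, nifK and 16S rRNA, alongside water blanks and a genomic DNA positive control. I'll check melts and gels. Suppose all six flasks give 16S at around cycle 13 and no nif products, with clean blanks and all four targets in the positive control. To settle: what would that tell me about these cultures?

It would tell me that these cultures had no detectable nifH, nifD or nifK transcripts at harvest, with or without nitrate. Nine days without nitrate, sampled this way, would not be a usable condition for studying them.

The controls make that a credible negative. The genomic DNA shows that all the primer pairs work, and the blanks show no reagent contamination. A 16S signal around cycle 13 in all six flasks points to plentiful, comparable cDNA. Could leftover DNA be supplying that signal and hiding a failed reverse transcription? That much genomic DNA would also have given nif products, and there are none. Ribosomal RNA is far more abundant than any message, but a transcript ten thousand times rarer would still appear at roughly cycle 26, so substantial nif expression should be visible.

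The result applies to this condition and sampling time, and doesn't establish that the strain can never fix nitrogen. Many unicellular cyanobacteria express nif mainly around the dark period or at low oxygen, so that is where I would look next.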